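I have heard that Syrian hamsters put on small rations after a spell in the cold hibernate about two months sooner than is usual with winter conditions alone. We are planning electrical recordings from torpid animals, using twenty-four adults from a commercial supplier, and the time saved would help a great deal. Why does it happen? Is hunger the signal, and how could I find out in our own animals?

Food shortage is probably the trigger, but that is not established. Stock, body weight and housing could also contribute to the gap between the usual three months and the one month seen in one outbred stock.

You can separate these by varying only feeding. Give all your hamsters three weeks at 5 °C with 8 hours of light, and maintain that throughout. Pair those weighing 115–135 g by weight, then randomize within pairs. One eats freely, while the other receives the same food at 10 g, then 5 g, then 3 g each day.

Agree beforehand when to warm and refeed, as a failed arousal can be fatal. Log core temperature at 90-minute intervals for the next three to four weeks, expecting entry around day ten.

Earlier entry in the rationed animals confirms restriction as the trigger. Equally early entry in both groups points to your animals or housing, while no entry means that the schedule has not transferred. Score continued cycling separately. Provided that underfeeding will not distort your recordings, adopt the schedule if animals start early and repeatedly rewarm unaided.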